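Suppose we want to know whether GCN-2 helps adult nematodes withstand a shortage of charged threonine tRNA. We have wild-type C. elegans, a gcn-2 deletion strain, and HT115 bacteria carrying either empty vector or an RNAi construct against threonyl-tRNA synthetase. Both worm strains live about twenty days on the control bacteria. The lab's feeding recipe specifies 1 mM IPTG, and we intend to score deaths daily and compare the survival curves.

Begin with what produces each lifespan. IPTG drives double-stranded RNA production, the RNA depletes the synthetase, and the shortage harms the worm. Write mean lifespan as L = L₀(1 − f), where L₀ is the mean on empty vector and f is the fraction lost. Rearranging gives f = 1 − L/L₀. Our signal is D = f(mutant) − f(wild type).

With negligible knockdown, neither strain suffers, so D is near zero. With partial knockdown, a protective pathway can compensate, and D is positive if the mutant lacks that pathway. With severe knockdown, compensation probably cannot replace the missing enzyme, so both strains die early and D shrinks toward zero again.

The signal therefore peaks at intermediate knockdown. A recipe designed for maximal silencing can overshoot that peak, so we must calibrate the dose.

1. Grow the clones overnight in LB with 50 µg/mL ampicillin and 10 µg/mL tetracycline, then subculture with ampicillin only.
2. Induce pilot cultures at 0.1, 0.25 and 1 mM IPTG, using one bacterial density and one duration within 2–4 hours.
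3. Initially match plate IPTG to each culture, because stronger plates could undo the reduction. Plate doses need their own calibration.
4. Add worms at late L4 to avoid larval arrest.
5. Find the dose giving a wild-type f of about 0.15–0.20, which here means living sixteen or seventeen days. This choice matters most, since an f near 0.4 can erase the signal.
6. Assay both genotypes on RNAi and equally induced vector, preferably at two doses.
7. Compare the treated curves by log-rank test, calculate D, and verify comparable knockdown by qRT-PCR.

Shared early death calls for less induction, while no response calls for more. The argument does not locate the peak, and few doses have been tested, so 0.25 mM is only a first guess. Repeat the pilot for every clone.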